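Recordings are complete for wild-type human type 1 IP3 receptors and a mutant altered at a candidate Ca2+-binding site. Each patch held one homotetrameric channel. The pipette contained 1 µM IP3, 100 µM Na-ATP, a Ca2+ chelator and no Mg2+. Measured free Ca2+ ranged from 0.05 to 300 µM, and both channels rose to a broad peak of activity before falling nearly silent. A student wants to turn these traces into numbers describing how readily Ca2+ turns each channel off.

Such traces arise because a channel flickers between closed and open states, while Ca2+ binding changes the time spent in each. Modest Ca2+ favors opening and higher Ca2+ inhibits it, producing a bell-shaped curve.

Free ATP also shapes that curve. At saturating levels, such as 5 mM without Mg2+, it can hide a mutant's inhibition defect. These pipettes held 100 µM, near the EC50 of about 150 µM, and the records cover the falling limb. The ordinary analysis can therefore proceed on the existing data.

1. For each patch, calculate open probability, Po, as time open divided by total recording time.
2. Consider one limb, and approximate the channel as switching between a low-Ca2+ form with open probability A1 and a Ca2+-bound form with open probability A2.
3. Write the equilibrium ratio of bound to unbound forms as r = ([Ca2+]/K)^p. Here K is the concentration at which they are equally likely, and p is an empirical slope.
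4. The two fractions sum to one, so the unbound fraction is 1/(1 + r) and the bound fraction is r/(1 + r).
5. Weight each form's activity by its fraction to obtain Po = (A1 + A2 × r)/(1 + r). Rearranging gives Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p).
6. Fit the rising and falling limbs separately for each genotype. A2 exceeds A1 for activation, whereas A1 exceeds A2 for inhibition.
7. Estimate confidence intervals with patches as the replicates, and compare the genotypes' parameters.

A larger inhibitory K, with higher Po on the falling limb and unchanged activation, indicates selectively weakened inhibition. If the curves agree within narrow intervals, the student should report that the mutation has no detectable effect on inhibition under these conditions.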